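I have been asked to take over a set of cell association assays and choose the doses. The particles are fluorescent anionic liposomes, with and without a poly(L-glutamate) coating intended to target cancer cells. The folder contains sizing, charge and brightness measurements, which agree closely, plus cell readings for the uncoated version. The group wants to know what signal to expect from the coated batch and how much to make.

Uncoated liposomes already stick to cells, so a coating can take signal away as well as add it. Matching physical measurements therefore cannot justify reusing the dose. I first need to know how the polymer was attached.

For 100-residue chains adsorbed over poly(L-arginine), I would expect around ten times the bare association. Adsorption straight onto cationic lipid probably gains nothing. If they are end-grafted near 0.15 weight equivalents, I should expect only a tenth, probably because a hydrated brush keeps cells at a distance.

Calling that factor r, I predict a reading of background plus r times the bare signal above background. Matching the bare reading takes about 1/r times the dose, so dense grafts mean making tenfold more, with some spare for testing.

These factors rest on one ovarian line, and recovery by dosing is unproven. I will run bare particles beside 1, 3, 10 and 20 times as much coated material, then calculate r from linear-range signals per dose, corrected for background and brightness. My chosen dose must also leave cells healthy and wash away cleanly.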